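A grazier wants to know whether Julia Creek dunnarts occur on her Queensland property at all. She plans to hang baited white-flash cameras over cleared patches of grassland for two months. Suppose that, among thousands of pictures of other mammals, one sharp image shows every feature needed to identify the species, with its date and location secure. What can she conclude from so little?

A record arises when an animal is present, visits a device and is identified. Let p be the chance of a record per device-night at an occupied site. With constant, independent detection, n nights all fail with probability (1 − p)^n, so the chance of at least one record is P = 1 − (1 − p)^n.

A blank therefore has two sources: an empty site, or an occupied one where every night failed. The second matters for this dunnart, which rarely rebaited overhead cameras confirm at around a tenth of the box-trap rate outside rat plagues, however well they record other species. Since labs report differing results, interpreting a blank requires checking p for each device at an occupied site.

Now consider a true record. Its probability at a site without the species is zero, so obtaining one establishes presence however small p may be. The grazier has a diagnostic image and asks only whether the animal occurs. She needs neither traps nor an estimate of p, and should report the species as present.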